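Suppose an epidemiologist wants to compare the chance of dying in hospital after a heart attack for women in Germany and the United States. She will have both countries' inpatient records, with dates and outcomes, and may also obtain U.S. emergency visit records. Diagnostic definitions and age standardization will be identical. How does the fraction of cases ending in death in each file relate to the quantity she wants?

Let N be recorded inpatients and D their same-hospital deaths within 30 days. Another E patients die in the emergency department, unadmitted, with infarction as their first-listed diagnosis. Germany already counts such patients. U.S. inpatient files do not.

Each omission removes one case and one death, so restoring them gives (D + E)/(N + E). Subtracting the usual D/N leaves

E(N − D)/[N(N + E)].

This is positive whenever deaths are omitted and some inpatients survive. The usual U.S. rate is therefore too low, whatever the diagnostic definition. For both sexes together, E/(D + E) is about one eighth, making E roughly D/7. She should count E for women directly, remembering that it could include out-of-hospital arrests that Germany would classify differently.

If E is unobtainable, she can approximately align the files by removing same-day stays, N0, and their deaths, D0, from both:

(D − D0)/(N − N0).

This loses over a quarter of heart attack deaths under complete recording, so it understates absolute risk. She should add E if possible, otherwise exclude same-day stays, and report the corrected ratio beside the usual one.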